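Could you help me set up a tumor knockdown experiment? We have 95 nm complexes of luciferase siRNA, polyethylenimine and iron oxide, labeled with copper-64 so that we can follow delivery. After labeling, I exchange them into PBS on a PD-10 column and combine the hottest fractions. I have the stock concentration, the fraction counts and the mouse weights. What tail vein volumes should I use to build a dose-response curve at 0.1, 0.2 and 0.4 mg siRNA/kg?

Filter before fixing any volumes. Desalting into PBS can clump these complexes into micron-sized aggregates that may lodge in the lungs, distorting your curve.

Pass the pool through a sterile 0.22 µm PVDF filter, expecting to lose roughly a fifth. Rehearse with nonradioactive copper to confirm siRNA retention and one size population by light scattering. Measure the filtrate against standards of the same particles, expressed as siRNA concentration, since it may be twentyfold weaker than stock. Then use volume = dose per kilogram × body mass ÷ filtrate concentration, checking that your highest dose fits the permitted volume.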